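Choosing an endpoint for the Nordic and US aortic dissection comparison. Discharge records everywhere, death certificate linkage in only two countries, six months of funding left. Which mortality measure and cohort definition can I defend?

I'd use in-hospital death within 30 days of first admission as the primary endpoint, in adults having emergency surgery for acute type A dissection. You can measure it everywhere, and the operation makes the cohort reasonably comparable. With six months left, I wouldn't apply for new linkage.

The main weakness is that US patients often leave earlier for post-acute care, so more deaths may fall outside the record. Use your two linked countries to report true 30-day and 90-day mortality and the share of deaths the primary endpoint misses. That share may not carry over to the US, especially if both countries are Nordic, so calculate how many missed deaths would erase any difference. For this surgical cohort, add seven-day in-hospital mortality, which depends less on discharge practice.

Define the cohort by a dissection diagnosis (ICD-10 I71.0 and its subcodes, or ICD-9 441.0) plus open ascending aortic or arch repair during an urgent admission. The procedure codes matter because I71.0 alone doesn't separate type A from type B. Exclude trauma, elective repairs and, where you can look back consistently, previous dissection. Have a surgeon on each side check the mapping between NOMESCO and US procedure codes.

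Join transfers into one episode, or the referring hospital contributes a false survivor. If your US source is the National Inpatient Sample, you can't follow patients between hospitals, so use only the operating hospital's stay in every country and start the clock there.

A surgical cohort can flatter countries that turn down more frail patients. Report all admitted dissections as a secondary cohort, with the proportion operated on and operations per 100,000 population. Make that cohort primary if your question concerns whole health systems or the procedure codes prove unreliable, accepting that it mixes types A and B.

That wider cohort can also flatter the US, where emergency department deaths may be billed as outpatient visits, and a seven-day endpoint would probably magnify the bias. Its size in dissection is uncertain, so ask how each country records these deaths and compare the share of deaths on day zero. If recording differs, add the missing emergency deaths to both deaths and cases, or with only inpatient records, exclude all same-day stays, including survivors, in every country. Report both the original and aligned results, since exclusion also discards deaths that may reflect early care.

Standardize for age and sex over the same calendar years, and keep comorbidity adjustment secondary because US coding is more intensive. Fix these definitions in writing before anyone sees mortality by country.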